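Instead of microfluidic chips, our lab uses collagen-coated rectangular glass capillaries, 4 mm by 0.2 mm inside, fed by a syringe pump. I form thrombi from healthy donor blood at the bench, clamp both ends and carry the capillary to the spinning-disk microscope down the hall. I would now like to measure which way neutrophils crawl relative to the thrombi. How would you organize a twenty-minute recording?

Take the pump to the microscope. A clamped capillary still contains blood and thrombi, but without flow the neutrophils lose speed and their upstream preference. Their guidance appears to depend on thrombi that are still growing, so flowing buffer will not do either.

Perfuse fluorescently labeled, hirudinated whole blood at a wall shear rate γ of 100 s⁻¹. With your width w and height h, Q = γwh²/6 gives 160 µL/min, so load 4.8 mL plus dead volume. Allow ten minutes for thrombi to develop, then make your recording with that flow uninterrupted.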